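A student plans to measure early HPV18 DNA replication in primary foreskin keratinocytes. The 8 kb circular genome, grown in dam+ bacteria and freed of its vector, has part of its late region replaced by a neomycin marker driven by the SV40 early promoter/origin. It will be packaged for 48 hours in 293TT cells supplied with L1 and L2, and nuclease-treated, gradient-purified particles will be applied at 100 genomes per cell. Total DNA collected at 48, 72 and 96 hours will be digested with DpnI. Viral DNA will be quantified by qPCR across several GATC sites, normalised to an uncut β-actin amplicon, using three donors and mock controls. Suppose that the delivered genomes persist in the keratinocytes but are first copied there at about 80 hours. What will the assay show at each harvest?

I start with the DNA leaving the bacteria, where its GATC sites are methylated on both strands and DpnI can cut it. The assay needs that mark to survive until the genome reaches a keratinocyte.

Next it enters 293TT cells, which express abundant SV40 large T antigen. The marker cassette carries the SV40 origin, so I expect extensive replication during the 48 hours of packaging. Mammalian cells do not restore dam methylation. One round gives hemimethylated DNA, which DpnI cuts poorly, and further rounds give unmethylated DNA. Could this be a negligible minority? To obscure early copying, even several percent would suffice, and T antigen amplification probably makes it most of the packaged pool.

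Nuclease treatment and the gradient then remove exposed DNA, but they retain encapsidated genomes whatever their methylation. In the keratinocytes, total DNA extraction recovers those genomes from nuclei, endosomes and particles still stuck to the cells. DpnI removes only the methylated remainder, and spanning several GATC sites does not help when none is methylated. Mock cells contain no input, so they cannot reveal this background.

I therefore expect a strong DpnI-resistant signal at 48 hours and a similar one at 72 hours, perhaps lower relative to β-actin as the cells divide, although no keratinocyte replication has occurred. At 96 hours, real copying will add to that baseline. The rise may be modest or invisible if only a few delivered genomes replicate. The student could wrongly conclude that replication began before 48 hours.

I would first digest DNA extracted from the purified particles with DpnI and MboI, alongside undigested DNA and a bacterial plasmid control. To fix the design, I would use a marker promoter lacking the SV40 origin and confirm that the packaged DNA is DpnI-sensitive. Alternatively, I would measure BrdU incorporation into viral DNA after infection, with a replication-defective E1 mutant as the baseline.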